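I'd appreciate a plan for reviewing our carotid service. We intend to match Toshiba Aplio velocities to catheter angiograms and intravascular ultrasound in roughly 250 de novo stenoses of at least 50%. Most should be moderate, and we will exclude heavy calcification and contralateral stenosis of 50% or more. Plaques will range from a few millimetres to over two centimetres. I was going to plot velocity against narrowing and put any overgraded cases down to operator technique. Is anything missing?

Plotting velocity against narrowing alone leaves out lesion length, so you could blame operators for a pattern associated with the plaques. In patients like yours, longer lesions can give slightly higher velocities, although resistance would suggest slower flow. This is clearer from about 7 mm, a tentative boundary. Length may raise velocity itself, or it may accompany tighter or more irregular disease. Labs get differing results, so find out what holds in yours.

Start with the measurements. Take the whole lesion's length L, in mm, from a diastolic frame in the angiographic projection where it appears longest. Take minimal area A, in mm², from intravascular ultrasound. Don't calculate a circle from the angiographic diameter, which can give little more than half the area.

Then model both velocities, in m/s, against L/A. Begin with peak-systolic velocity = 0.31 × L/A + 2.02 and end-diastolic velocity = 0.12 × L/A + 0.63, but fit your own coefficients. A good fit doesn't prove that length helps, because the ratio also contains 1/A.

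The deciding step is to regress log peak-systolic velocity on log area and log length. You may need 200–300 lesions, so set aside validation patients with that in mind. You want a clearly positive length coefficient and better grading than velocity alone in those held-out patients. Also confirm that your sonographers' lengths match the angiographic ones.

If everything passes, the first thing to try is solving your fitted line for area: multiply its slope by L, then divide by the velocity minus its intercept. For the starting equations, this requires velocities above 2.02 and 0.63 m/s, respectively, and estimates become unstable close to those values.

Improved grading is unproven, and downgrading without validation could cost a patient needed treatment. Keep your validated criteria, record length, and confirm borderline cases with other imaging. Adopt a supplementary correction if your checks support it, abandon it if the effect is absent or reversed, and leave grades alone if you can't tell.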